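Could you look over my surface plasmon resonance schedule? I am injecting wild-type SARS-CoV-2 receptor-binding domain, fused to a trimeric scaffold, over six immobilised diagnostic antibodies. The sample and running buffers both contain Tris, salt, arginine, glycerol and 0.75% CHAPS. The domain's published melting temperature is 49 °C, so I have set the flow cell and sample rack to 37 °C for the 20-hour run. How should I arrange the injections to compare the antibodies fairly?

Turn both compartments down to 25 °C before arranging anything. The 49 °C value applies without detergent. In 0.75% CHAPS this trimer melts around 37 °C, so about half your analyte would be unfolded, penalising antibodies that need the native shape.

CHAPS is the likely cause of that 12 °C gap, though pH and salt may contribute. Detergents stabilise some proteins and destabilise others, so check this pairing and any new one.

Scan tryptophan fluorescence from 20 to 95 °C in running buffer, with and without CHAPS. Plot the barycentric mean wavelength and take the steepest point of the first transition as the melting temperature. Set the instrument 10–12 °C below the value in CHAPS, making sure that this is also below where the curve leaves its baseline.

Then randomise the injection order and repeat one concentration throughout the run. Finish with a freshly thawed aliquot from −70 °C. If it binds better than the racked sample, suspect deterioration in the rack. Rely on the melting curve to establish folding, since a steady response could come from a consistently half-unfolded sample.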